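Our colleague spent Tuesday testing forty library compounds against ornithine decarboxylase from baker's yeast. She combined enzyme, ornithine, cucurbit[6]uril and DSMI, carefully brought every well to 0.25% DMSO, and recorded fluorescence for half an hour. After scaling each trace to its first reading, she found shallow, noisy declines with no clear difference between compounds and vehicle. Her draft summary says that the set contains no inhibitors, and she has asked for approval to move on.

This plate cannot support that conclusion. DMSO takes DSMI's place in cucurbit[6]uril, halving fluorescence at roughly 0.056%. At 0.25%, around four fifths of the signal would have gone before any putrescine formed. Equalising the solvent spread that loss evenly, and scaling the traces hid their dim start.

She should compare raw readings across an enzyme-free DMSO series, with and without saturating putrescine, alongside dye-only wells. This will locate the highest solvent level that preserves the response. About 0.005% is a provisional guide, as the evidence is sparse and conditions matter.

She should then repeat the screen with aqueous stocks, or leave the reporter out of the reactions and dilute timed portions into it for prompt reading. The latter needs at least 0.25/0.005, or 50-fold, dilution. Putrescine standards in matching ornithine and solvent must show that the product is still measurable. Each compound also needs an enzyme-free well to exclude direct dye displacement. If the repeated wells start bright and fade as fast as vehicle, she can call those compounds inactive at that dose.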